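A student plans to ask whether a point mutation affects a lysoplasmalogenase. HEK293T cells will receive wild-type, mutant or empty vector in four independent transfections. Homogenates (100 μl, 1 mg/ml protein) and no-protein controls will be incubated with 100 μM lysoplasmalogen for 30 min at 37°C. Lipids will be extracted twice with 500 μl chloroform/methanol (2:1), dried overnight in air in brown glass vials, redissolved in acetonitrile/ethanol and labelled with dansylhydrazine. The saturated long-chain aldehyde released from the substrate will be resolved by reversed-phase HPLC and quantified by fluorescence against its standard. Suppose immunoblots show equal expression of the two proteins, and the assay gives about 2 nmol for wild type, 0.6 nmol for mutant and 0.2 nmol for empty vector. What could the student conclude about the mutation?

The student could conclude that the mutation substantially reduces lysoplasmalogenase activity without abolishing it, provided the four transfections agree. Subtracting the empty-vector background leaves 1.8 nmol for wild type and 0.4 nmol for the mutant, so the mutant retains roughly 20–25% of wild-type activity under these conditions.

Equal expression means that the difference reflects less activity per amount of enzyme. Each reaction contains about 10 nmol of substrate, of which wild type consumes about a fifth, so the comparison is a reasonable approximation of relative rates.

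Overnight drying in air could oxidise polyunsaturated lipids and create other aldehydes, but these would have to elute with the product and differ between samples to explain the result. Such oxidation mainly gives shorter or unsaturated aldehydes, such as hexanal and 4-hydroxynonenal, whose dansyl derivatives elute well before that of a saturated long-chain aldehyde. All the homogenates also contribute essentially the same lipids and undergo the same drying. Any background from this step is therefore included in the empty-vector value of 0.2 nmol, which is far too small to account for the 1.4 nmol gap between wild type and mutant.

The altered residue is thus important for normal activity. Measurements across a range of substrate concentrations would show whether the loss lies in maximal rate, apparent Km or both.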